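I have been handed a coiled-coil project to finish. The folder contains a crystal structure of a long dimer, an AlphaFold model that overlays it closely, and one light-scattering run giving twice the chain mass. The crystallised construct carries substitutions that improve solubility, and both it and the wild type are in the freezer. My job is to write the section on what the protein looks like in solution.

What here actually measures shape in solution? Nothing does. Different helix packings have similar energies, so the crystal and the prediction could have settled on the same wrong one. Two hairpins in a short bundle would give that mass too. I need length and thickness above all.

I will first measure the masses of both proteins over a tenfold concentration range, since solubilising substitutions can change assembly. Then I will collect size-exclusion-coupled small-angle X-ray scattering data where one species dominates.

The maximum dimension of the distance distribution, P(r), gives me the length. I will compare it with the crystal, allowing for unmodelled residues, and with 1.5 Å per helical residue.

For thickness, I will fit ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q = 4π sin(θ)/λ, over the linear region with qRc below about 1.3. A cross-sectional radius Rc of 8–9 Å suggests two helices, and 10–14 Å suggests four, provided the sample is neither globular nor mixed. If my highly helical dimer is half as long as expected and four helices thick, each chain probably folds back.

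Next I will fit complete models of every candidate to the whole curve. I want χ² around 1–2, residuals without trends, and the right mass and dimensions. If hairpins are indicated, I must build and refit them. Should an extended antiparallel tetramer structure exist, I can halve it at its centre and connect neighbouring ends with short loops, keeping the core intact. Replicated molecular dynamics, against controls shifted in register by one to eight residues, will test plausibility.

That would still be a model, and similar registers or orientations would need crosslinking or mutagenesis. The evidence for this trap comes from one protein, so my crystal may well be right. For now I can write only that the prediction resembles it and the solution architecture is untested.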